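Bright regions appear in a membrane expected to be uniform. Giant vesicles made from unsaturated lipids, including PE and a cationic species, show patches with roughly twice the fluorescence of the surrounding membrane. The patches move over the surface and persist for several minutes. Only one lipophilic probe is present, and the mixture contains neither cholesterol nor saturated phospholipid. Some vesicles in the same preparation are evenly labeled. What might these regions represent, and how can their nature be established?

The patches are most likely regions where a second membrane lies against the first, too close to resolve. Extra bilayer would explain the roughly doubled signal, and PE-rich membranes adhere readily, especially when salt or anionic contaminants offset the cationic charge. Ordinary liquid-ordered domains are unlikely with this composition.

The probe itself may also contribute. In DOPE/DOTAP, about 5 mol% of an aromatic dye promotes connections between bilayers from around room temperature upward, and good vesicles of this mixture can show bright fluid patches. Whether the patches contain such connections is uncertain. If your loading is that high, compare with 0.1 mol% probe and look for connections by cryo-electron microscopy.

These checks should distinguish the other possibilities:

1. Measure background-subtracted intensity at the equator, comparing similar orientations to avoid polarization effects. Steps near twofold suggest one additional bilayer, such as an adhering vesicle's contact zone, while threefold suggests a fold or flattened vesicle. Variable values favor unresolved buds or tubes.
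2. Take confocal stacks with transmitted light images, looking for an attached or enclosed vesicle continuing from the patch.
3. Raise membrane tension by diluting the outside solution 5 to 10% with water. Folds and buds should shrink, whereas separate membranes generally persist.
4. Bleach a whole patch. Recovery within seconds indicates continuity with the surrounding membrane, while little recovery indicates a separate one.
5. Image a fresh field at minimal illumination. Patches that develop only during exposure suggest photo-oxidation, which calls for fresh lipids and about 0.1 mol% probe.

True demixing becomes credible if a second, chemically different probe partitions differently, since extra membrane should brighten both equally. For uniform vesicles, use a thinner, thoroughly dried film and dilute the suspension in salt-free, osmotically matched sugar.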